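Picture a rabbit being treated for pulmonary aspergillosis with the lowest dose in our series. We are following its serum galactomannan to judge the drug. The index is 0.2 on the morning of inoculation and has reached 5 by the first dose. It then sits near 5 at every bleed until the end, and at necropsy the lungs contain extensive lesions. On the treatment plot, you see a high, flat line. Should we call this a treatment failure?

Yes, we should. A line like that can mislead you when the rabbit was already strongly positive before infection, as some are. Its response is then uninterpretable, which is why we read baselines before allocation, in time to substitute another animal. But look where this one began. It was at 0.2, comfortably under the 0.5 threshold. The antigen arrived after the fungus did, and the lungs agree. So take the plateau at face value and keep this rabbit in your exposure-response analysis as a nonresponder.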